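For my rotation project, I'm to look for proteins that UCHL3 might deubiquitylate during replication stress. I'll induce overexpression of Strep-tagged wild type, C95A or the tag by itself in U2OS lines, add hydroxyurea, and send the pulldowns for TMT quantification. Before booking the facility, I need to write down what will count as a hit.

"Higher in the dead enzyme" won't do as my definition. Ku80 would fail it despite being a substrate in vitro, as overexpressed C95A loses this partner of wild-type UCHL3 in U2OS cells. I don't know whether my hydroxyurea candidates will follow suit, so my rule has to leave room for them.

I'll reserve the word "substrate" until I've tested ubiquitin removal directly. A hit will be anything enriched at least twofold over the Strep control, at 5% FDR, by either bait. Passing with wild type alone is enough.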